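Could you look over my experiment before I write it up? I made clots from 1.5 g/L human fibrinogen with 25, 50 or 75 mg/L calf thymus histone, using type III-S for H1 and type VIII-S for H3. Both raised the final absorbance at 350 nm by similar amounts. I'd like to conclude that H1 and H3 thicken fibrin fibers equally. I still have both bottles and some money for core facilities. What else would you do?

I would change the H3 claim first. Type III-S should be largely H1, but expect type VIII-S to be predominantly H4 and H2 variants, with only a little H3. Those other histones could account for your signal.

1. Rerun that arm with recombinant or individually purified H3 and matched buffer controls if you want to name H3 in the conclusion.
2. Describe your present VIII-S treatment as mixed core histones, keeping the mg/L doses and adding the lot number.
3. Send both powders for tryptic LC-MS/MS. Ask for totals by histone family, with shared peptides counted once. Little is known about differences between lots, so trust what yours show.
4. Run a 15% SDS gel or quantitative blot beside purified histones, as small H3 peptides can be missed. Quote no individual molarities until you have mass fractions.
5. Measure the fibers by electron microscopy before saying that they thickened. VIII-S can shift their diameter either way, and matching the H1 fraction's turbidity tells you nothing reliable about what is in the bottle.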